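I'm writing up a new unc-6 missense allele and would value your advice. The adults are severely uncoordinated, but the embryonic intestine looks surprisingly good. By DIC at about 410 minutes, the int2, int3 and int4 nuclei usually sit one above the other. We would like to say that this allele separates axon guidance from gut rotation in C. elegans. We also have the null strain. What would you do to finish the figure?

Hold that claim until you have seen the cell outlines. Even the null can look nearly normal by DIC, because nuclei can take dorsal and ventral positions in rings that never turned.

Put an intestinal membrane marker and a contrasting general membrane marker into your allele, the null and wild type. Take stacks at roughly 395–440 minutes and view each ring in cross-section. Draw the midline from the ventral neurons to the hypodermis between the dorsal muscle quadrants, then find both places where the ring's cells meet. If they remain near that line, the ring has not rotated. Accept rotation only if both have shifted the same way around, giving a dorsal cell and a ventral cell. List any second ring with three or four cells separately as failed intercalation.

The null should almost always fail at int3 and int4, which tests your scoring. Also film embryos at eight-minute intervals from before 340 minutes, since int2 can turn backwards in netrin mutants. Your claim holds if the rings turn clockwise, viewed from the anterior, about as often as in wild type.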